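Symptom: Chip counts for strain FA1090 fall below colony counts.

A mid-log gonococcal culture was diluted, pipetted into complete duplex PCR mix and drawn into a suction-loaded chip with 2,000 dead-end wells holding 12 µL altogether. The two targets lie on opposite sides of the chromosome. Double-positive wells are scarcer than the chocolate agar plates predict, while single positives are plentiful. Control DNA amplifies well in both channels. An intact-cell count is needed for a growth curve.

Likely cause: The PCR mix is breaking gonococci open before they reach the wells. Their targets then travel separately and register as free DNA. Faster pipetting leaves this exposure in place, only briefer.

Remedy: Let the cells meet the reagents inside the chip.

1. Dilute the culture in fresh Graver-Wade medium to roughly 100 colony-forming units per µL.
2. Draw in 2.5 µL of this alone, leaving the wells partly empty.
3. Draw in 8 µL of cell-free reaction mix made with 5 µL of 2x master mix.
4. Add oil immediately, hold at 95°C for 10 minutes, and cycle.

A ruptured cell now still yields a double positive. From the fractions of wells lacking A, lacking B and lacking both, obtain cells per well as ln[q0/(qA × qB)], with q0 being the last of these.

Confirmation: Spin some culture at 1,000 × g for 15 minutes. At matching dilution, supernatant and suspension should have similar numbers of singles. How much the count will recover is uncertain, so run both loading orders beside fresh plates.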